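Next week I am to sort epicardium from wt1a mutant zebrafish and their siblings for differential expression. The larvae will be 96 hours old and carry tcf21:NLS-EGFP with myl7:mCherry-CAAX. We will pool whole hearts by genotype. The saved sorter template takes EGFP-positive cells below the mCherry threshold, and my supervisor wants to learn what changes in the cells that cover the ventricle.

That template would throw away some of the cells we care about. At this age, part of the ventricular epicardium is dimly mCherry-positive, so what passes is probably weighted toward the outflow tract. The mutants already have less ventricular coverage, and I could mistake a difference in regional makeup for regulation by wt1a.

Before sorting, I will count green-only and double-positive cells by region in sensitive, single confocal planes from both genotypes. The size of the loss is not established, so I need my own counts. Provided the dim cells are epicardial, I will redraw the live singlet gate to keep them, guided by nonfluorescent and single-color hearts.

I will also choose larvae with similar ventricular coverage where possible, confirming that those mutants remain affected. Each pool's double-positive fraction gets recorded and checked against imaging. High postnb and aldh1a2, with little sarcomeric RNA compared with red-only cells, will support purity, though they cannot tell me the region. If my supervisor wants the outflow tract excluded, I must cut it off before digestion.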